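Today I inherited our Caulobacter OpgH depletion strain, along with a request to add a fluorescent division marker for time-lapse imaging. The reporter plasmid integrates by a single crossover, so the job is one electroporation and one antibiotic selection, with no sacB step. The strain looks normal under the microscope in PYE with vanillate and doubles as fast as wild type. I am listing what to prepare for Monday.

I need M2G, although that healthy culture makes PYE tempting. Adding a construct to this background can fail in PYE just as the original deletion can. Low osmolarity may be tolerable in steady growth and harmful during transformation and selection, though that explanation is untested. Skipping sacB therefore gives me no assurance. I will grow, recover, select and restreak the cells in M2G, always with 0.5 mM vanillate because depletion kills there too. Plates get three to five days at 30°C. Only the verified reporter strain goes back into PYE with inducer.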